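Even with its end chemically blocked, a spare starting template can capture a jumping reverse transcriptase. The resulting product can be as long as one made on the intended acceptor template, so counting gel bands exaggerates the intended jump. Sequencing is what tells them apart.

My other reading concerned enzymes that add neutral sugars and charged units alternately. On an anion-exchange column the two additions can cancel, leaving short products beneath the starting material's peak, and active enzymes get scored as inactive. Both methods give different molecules the same address.

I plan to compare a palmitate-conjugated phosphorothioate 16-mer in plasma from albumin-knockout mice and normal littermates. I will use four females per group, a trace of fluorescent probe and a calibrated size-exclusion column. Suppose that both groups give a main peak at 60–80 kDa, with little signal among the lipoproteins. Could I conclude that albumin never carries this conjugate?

My only evidence would be an address too. As with the template jumps, one peak could contain several species. As with the sugar chains, its failure to move could hide a real change, although mine would come from substitution and not cancellation. I might dismiss albumin when another protein had simply replaced it.

So I could conclude only that the carriers are similar in size. An albumin-sized peak does not prove albumin binding, and its persistence does not disprove it. Such conjugates can stay there in knockout plasma, plausibly on histidine-rich glycoprotein, though the evidence is slight.

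I need to rank carriers by concentration divided by Kd, including those that bind without palmitate. Illustrative values give albumin about 1,800, histidine-rich glycoprotein a few hundred, and HDL and LDL about 30 each. Albumin could therefore dominate normally, with the runner-up inheriting its load. I will obtain these weights for both mouse plasmas, then test the leaders by selective depletion and add-back.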